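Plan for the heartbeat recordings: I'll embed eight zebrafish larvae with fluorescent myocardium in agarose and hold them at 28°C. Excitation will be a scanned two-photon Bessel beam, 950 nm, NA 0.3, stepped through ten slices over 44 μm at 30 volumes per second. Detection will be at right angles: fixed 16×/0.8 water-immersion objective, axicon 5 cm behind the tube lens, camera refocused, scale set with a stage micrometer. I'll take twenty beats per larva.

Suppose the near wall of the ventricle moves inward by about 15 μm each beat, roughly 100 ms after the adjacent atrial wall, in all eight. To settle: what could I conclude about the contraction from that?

The scanned beam excites one thin plane at a time, so depth comes from the sheet's position, while the axicon extends the detection focus to keep all ten planes sharp. Slices are about 5 μm apart and volumes 33 ms apart, so the movement spans about three slices and the delay about three volumes.

Could the axicon distort the distances? Away from the pupil, it lets magnification vary with depth, but only by roughly several percent across this stack. Over 15 μm of travel, that would shift a wall near the field centre by around a micrometre sideways, without altering its assigned depth. Sequential slicing offsets timing by less than one volume, which I can correct from the slice order.

I could therefore conclude that the chambers contract in a reproducible sequence, with the near ventricular wall moving inward about 15 μm, give or take a few, roughly 100 ms after the atrial wall. That fits normal delay across the atrioventricular canal. It describes local wall motion, since 44 μm covers only part of the ventricle.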